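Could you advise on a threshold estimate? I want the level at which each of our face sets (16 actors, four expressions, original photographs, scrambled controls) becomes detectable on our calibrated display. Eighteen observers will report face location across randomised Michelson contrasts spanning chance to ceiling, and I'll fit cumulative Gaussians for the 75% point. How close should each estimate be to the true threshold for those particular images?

Michelson contrast depends only on the brightest and darkest pixels, so expressions matched on it can differ in root-mean-square contrast, for example when teeth are visible. That would matter if you attributed a threshold difference to emotion. For a fixed image scaled about its mean, however, the two measures are essentially proportional, so either describes the same detection point. Since you want thresholds for these particular photographs, their contrast structure is part of what you are measuring.

The fit could be shifted by guessing or lapses. With two locations, 75% is the midpoint above chance, and with more you must change the lower asymptote accordingly. Your range reaches both chance and ceiling, so allowing a small lapse rate should keep this bias to a few percent.

Each estimate should therefore be close to the true threshold, with mainly sampling error. Roughly, a couple of hundred well-placed trials per curve should give a standard error of 5–10% of threshold for an observer. If observers differ by 20–30%, the mean of eighteen would have a standard error of about 5–8%. Bootstrap the fits for actual intervals, and report each value as the Michelson threshold for that image set under your viewing conditions.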